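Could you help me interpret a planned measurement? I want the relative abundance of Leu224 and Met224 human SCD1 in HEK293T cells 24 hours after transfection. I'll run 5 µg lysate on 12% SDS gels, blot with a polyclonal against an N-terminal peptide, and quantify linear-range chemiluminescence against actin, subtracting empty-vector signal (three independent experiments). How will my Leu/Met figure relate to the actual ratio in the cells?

Each SCD1 molecule spends its life in the endoplasmic reticulum membrane and is normally degraded within hours. At 24 hours, its abundance reflects plasmid delivery, synthesis and turnover. A variant that survives longer really is more abundant, so unequal stability belongs in the measurement.

At harvest, synthesis stops while proteases may continue, and clipping the N-terminus would make the molecule invisible. To distort the ratio, however, one variant would have to lose appreciably more than the other. That is unlikely during minutes of cold handling with protease inhibitors.

In SDS, the molecule unfolds, and its hydrophobic helices may aggregate if boiled. One conservative substitution should barely change this tendency, so losses should largely cancel. On the membrane, both variants present the same N-terminal peptide, about 200 residues from the substitution, and should bind antibody equally. Endogenous SCD1 also binds, but empty-vector subtraction accounts for it well when overexpression is strong.

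The Leu/Met figure should therefore approximate the actual ratio of the expressed proteins at harvest, within ordinary blotting error and with no expected bias towards either variant. It is a culture-wide average and does not by itself identify the cause of any difference.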